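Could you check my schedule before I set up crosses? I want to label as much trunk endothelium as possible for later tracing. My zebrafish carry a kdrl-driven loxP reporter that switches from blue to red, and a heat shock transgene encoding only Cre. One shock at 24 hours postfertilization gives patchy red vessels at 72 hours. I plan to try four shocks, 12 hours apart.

Go ahead. Repetition can backfire when the induced protein is a specification factor that normally acts briefly. With Etv2, one shock gives ectopic kdrl:GFP in muscle and four on your schedule leave essentially none, although cultured human cells can convert under days of continuous induction. Your transgene makes only Cre, which specifies no fate. Excision is permanent, so each shock gives unswitched cells another chance, and coverage should rise or plateau. Score the red fraction at 72 hours, with unheated carriers to check leakiness and heated Cre-negative siblings to compare health.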